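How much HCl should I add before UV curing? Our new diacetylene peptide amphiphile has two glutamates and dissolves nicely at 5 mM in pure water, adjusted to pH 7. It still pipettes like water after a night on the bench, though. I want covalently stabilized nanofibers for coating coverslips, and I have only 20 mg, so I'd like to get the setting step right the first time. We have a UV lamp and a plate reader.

You may need none. A liquid like yours can already be full of long fibers that are ready to react. Acid encourages gelation by removing charge, but it can also reduce polymerization, apparently because the diacetylenes end up in a less reactive geometry.

Spend a little material on small 5 mM aliquots at pH 5, 7 and 9, with no added salt. Keep the volume and lamp distance identical, and read spectra at intervals between 30 seconds and an hour of exposure. The area under each spectrum from 400 to 700 nm is your relative polymer signal. Also divide the absorbance at 640 nm by that at 530 nm, since a high value means ordered, blue polymer. Neither tells you percent conversion.

Try finer pH steps around the strongest signal, and use the best for your coating. Don't reject a sample because it only thickens under the lamp.

Neutral pH is a starting guess resting on narrow evidence, so your peptide could peak elsewhere. Recheck if you switch to a buffer.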